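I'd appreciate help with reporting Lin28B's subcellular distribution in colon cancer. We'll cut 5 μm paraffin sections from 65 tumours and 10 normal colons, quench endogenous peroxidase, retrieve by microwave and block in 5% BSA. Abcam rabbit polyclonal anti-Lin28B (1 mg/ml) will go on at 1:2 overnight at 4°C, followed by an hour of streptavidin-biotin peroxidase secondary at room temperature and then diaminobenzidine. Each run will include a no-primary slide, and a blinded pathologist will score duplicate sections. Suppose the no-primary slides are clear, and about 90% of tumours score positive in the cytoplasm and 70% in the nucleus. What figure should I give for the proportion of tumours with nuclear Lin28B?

A 1:2 dilution of a 1 mg/ml stock puts 500 μg/ml of antibody on the section, against a usual range of roughly 1 to 10 μg/ml. Overnight at that concentration, a polyclonal is likely to bind unrelated proteins in both cytoplasm and nuclei, and BSA will not prevent it. Clear no-primary slides only exonerate the detection reagents, while blinded duplicate scoring would reproduce the same false staining. Some of the signal may be Lin28B, but you couldn't tell how much or in which compartment.

Check first whether 1:2 is a transcription error. If it isn't, titrate from about 1:100 to 1:1,000 on paraffin-embedded Lin28B-positive cells and matched knockout or knockdown cells, with rabbit IgG at the same concentration. Then stain the series at a dilution that leaves the negatives clear, ideally confirming the nuclear pattern with a second antibody.

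You can't give a figure for nuclear Lin28B from this protocol. The 70% should not be reported as one, and the proportion must come from the restained sections.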